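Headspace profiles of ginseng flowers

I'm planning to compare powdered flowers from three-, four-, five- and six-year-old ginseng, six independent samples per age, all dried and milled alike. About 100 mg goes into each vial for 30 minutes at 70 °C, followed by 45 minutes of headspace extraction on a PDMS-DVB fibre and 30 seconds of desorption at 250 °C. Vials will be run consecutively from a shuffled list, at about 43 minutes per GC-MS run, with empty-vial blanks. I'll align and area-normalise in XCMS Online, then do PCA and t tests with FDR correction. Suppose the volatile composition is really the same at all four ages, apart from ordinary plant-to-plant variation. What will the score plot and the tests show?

I'm looking for anything besides age that could differ systematically between these groups. Drying, milling and extraction are matched, which leaves position in the sequence. Twenty-four runs take at least 17 hours, and longer with blanks and extraction, so the fibre and detector could drift while later vials wait.

Would normalisation cancel that? It removes a uniform sensitivity change, but not selective loss of light volatiles or carryover of heavy ones after a short desorption. I could imagine shifts of roughly 10–20% in some peaks. To mimic age, though, they would have to line up with the groups, and shuffling spreads each age through the sequence. Even considerable drift should mainly add scatter. I'd glance at the list for an unlucky bunching and colour the scores by run order.

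I also note that XCMS reports many correlated ions per compound, so one chance difference can look like a cluster of findings. FDR correction generally copes with that correlation, but correcting each of the six age comparisons separately gives six opportunities for a stray hit. I'd correct across them together.

I expect the score plot to show four intermingled groups with no consistent age ordering, perhaps with an outlier or a run-order gradient. The first components may still explain substantial variance. Roughly 5% of raw p values will fall below 0.05 on average, and most likely none will survive FDR correction, correctly giving no evidence of an age difference.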